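Dear student,

You might think that if mutating a membrane protease's catalytic residues stops it stabilizing a partner, stabilization must require cleavage. But those residues also bind and shelter the partner. A different inactivating mutation, which spares them, leaves stabilization intact.

Similarly, stripping the aromatic residues from TDP43's disordered segments prevents droplets and impairs RNA splicing, whereas changing only phenylalanines prevents droplets and largely spares splicing. In both cases, two ways of removing a function differ in their collateral damage.

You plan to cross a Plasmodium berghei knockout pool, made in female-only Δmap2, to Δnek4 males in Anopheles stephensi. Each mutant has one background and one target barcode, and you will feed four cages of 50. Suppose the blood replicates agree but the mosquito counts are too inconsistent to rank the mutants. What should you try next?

Your way of removing males may likewise take something else with it, this time from the offspring. You could then waste months blaming the sequencing. Your equivalent of the cleaner mutation would be deleting a different gene.

In Anopheles coluzzii, on limited evidence, Δmap2's barcode leaves its steady 50% in blood for a lower, scattered share in oocysts and sporozoites, possibly because sporozoite development suffers. In your mosquito that remains a suspicion. Check it by dividing background reads by background plus target reads at each stage. If the share drops or fluctuates after feeding, treat any hits as provisional and pilot Δhap2 through day 12 midguts and day 21 glands. A suitable donor should hold near half.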